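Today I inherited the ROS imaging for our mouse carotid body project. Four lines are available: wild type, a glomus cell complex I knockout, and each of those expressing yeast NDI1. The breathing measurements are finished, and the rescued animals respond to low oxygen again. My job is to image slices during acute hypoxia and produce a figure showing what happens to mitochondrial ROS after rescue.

Most people would record the intermembrane rise and assume that matrix ROS still falls. That could put a backward arrow in my figure. NDI1 faces the matrix, and when hypoxia backs up reduced ubiquinone, it apparently leaks enough electrons to outweigh the lower ROS output of matrix dehydrogenases. Peroxide spreading outward might then produce a convincing intermembrane signal.

So I need matrix roGFP in all four lines, with no GFP reporter alongside it. I will track each cell from baseline through about 15 mmHg oxygen to recovery, finishing with 0.1 mM hydrogen peroxide as a probe check. My readout is the background-subtracted F400/F484 ratio late in hypoxia minus its starting value.

I expect negative values in the two lines without NDI1 and positive values in both lines with it. Wild type with NDI1 therefore counts as an experimental group. The reversal is not widely replicated, so I will check its sign and spread in a pilot. Even if it appears, I must label production at NDI1 and outward diffusion as inferred.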